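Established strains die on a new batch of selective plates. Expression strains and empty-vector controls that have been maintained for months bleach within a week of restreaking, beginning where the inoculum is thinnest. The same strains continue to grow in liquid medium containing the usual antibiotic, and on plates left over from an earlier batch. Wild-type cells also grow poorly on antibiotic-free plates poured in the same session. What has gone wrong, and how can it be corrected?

The new plates have a problem in the agar or base medium. Poor wild-type growth without antibiotic means that selection alone cannot explain it, and growth in liquid and on old plates shows that the strains are sound. Set the batch aside and restreak from healthy liquid cultures onto the remaining old plates.

The likeliest cause is peroxide or other inhibitors, formed when agar is overheated or autoclaved with phosphate-containing medium. Dense patches detoxify peroxide collectively, which explains why sparse cells die first. Next comes an impure lot or different grade of agar, which calls for switching lots or washing it. Less likely are an omitted nutrient, wrong pH, poor water or detergent residue, corrected with fresh stocks and well-rinsed glassware. Nutrient omission tends to bleach the dense growth too.

Assuming these are cyanobacteria on BG-11, autoclave double-strength medium and 3 percent agar in water separately for about 20 minutes. Cool both to 50 to 55 °C and mix equal volumes. Add sterile sodium thiosulfate to 0.3 percent, TES at pH 8.2 to 10 mM, and then the antibiotic. Pour promptly, avoid remelting, and store the plates cold and dark.

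To find the cause, first ask what changed that day, particularly the agar bottle and autoclave cycle. Then pour small antibiotic-free batches comparing the suspect agar with a trusted lot, each autoclaved with and apart from the medium. Spot tenfold dilutions of wild type, including an old plate with a resistant strain as a positive control. Failure only after combined autoclaving implicates preparation, while failure with one agar implicates the lot. If all the new plates fail, check the stocks, water and glassware.

If trouble persists, wash the agar several times in deionized water or substitute agarose, and keep fresh streaks in dim light for the first two days. Test future batches with diluted cells before the old plates run out, because heavy streaks can hide toxicity.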